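The lead acetate test sorts cattle Campylobacter isolates by whether they release hydrogen sulfide, which blackens a paper strip. Slow producers leave it white at the standard three days and get the wrong label, although most show by five. Any cutoff fitted to vigorous cases can turn "not yet" into "never".

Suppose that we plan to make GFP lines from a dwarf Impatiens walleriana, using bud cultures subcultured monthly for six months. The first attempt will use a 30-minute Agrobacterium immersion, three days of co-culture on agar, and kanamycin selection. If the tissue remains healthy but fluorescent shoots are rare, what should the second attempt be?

This plan also has a conventional cutoff that a slow case could miss. The clusters stand for the slow isolates, and ending co-culture stands for the early reading, so we could discard a perfectly usable cultivar. Unlike a strip, though, a cluster can be overgrown while we wait.

For unknown reasons, Impatiens clusters need six or seven days, and two or three gives little or nothing. Nearly dry paper makes the wait practical by curbing Agrobacterium for up to ten days.

1. Immerse fresh 5 mm clusters for 30 minutes, then pipette off the suspension.
2. Place ten per 100 mm dish on filter paper with about 40 µL of inoculation medium and no agar.
3. Co-cultivate for six days at 24°C in darkness, checking for drying and overgrowth.
4. Transfer to multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin.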